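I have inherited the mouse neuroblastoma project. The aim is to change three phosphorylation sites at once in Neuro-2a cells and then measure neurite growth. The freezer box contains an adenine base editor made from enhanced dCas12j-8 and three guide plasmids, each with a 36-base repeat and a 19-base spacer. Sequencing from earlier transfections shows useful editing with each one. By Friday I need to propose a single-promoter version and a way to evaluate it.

The detail that matters is that this is RuvC-dead Cas12j-8 working inside cells. RuvC also processes the guide array in vitro, so I could easily talk myself into tRNAs at every junction. Yet in HEK293T cells these editors do about as well with three plain repeat-spacer units as with single guides, and they keep editing without a trailing HDV ribozyme. The evidence is thin and may not extend to mouse cells. That means I should build the bare version first and check it in Neuro-2a.

First, I will confirm that the editor plasmid really encodes the enhanced protein. The wild-type version edits poorly even with single guides.

Second, I will put my existing spacers after U6, each preceded by the validated repeat, and finish with the terminator. Nothing else goes in.

Third, I need the length. Three units of 36 + 19 bases, plus about seven for initiation and termination, come to 172 before cloning ends. A pair of tRNAs would make that about 80% longer.

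Fourth, I will run five conditions in replicate: the array, the three guides separately and their plasmids mixed. Every well gets equal editor DNA and equal total guide DNA. For each target adenine, I will divide the array's editing by that of the corresponding single guide, and then by that of the mixture.

Fifth, I will keep the array if it differs from the mixture by no more than replicate scatter. Should both fall below the singles, I will look at guide dose and competition for the editor. Should the array alone fall short, I can try shuffling the spacers or adding a final repeat or 3′ ribozyme, and only then internal processing elements. None is a guaranteed rescue.

Even good editing will not tell me how the guides become usable, so I will make no claim about that.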